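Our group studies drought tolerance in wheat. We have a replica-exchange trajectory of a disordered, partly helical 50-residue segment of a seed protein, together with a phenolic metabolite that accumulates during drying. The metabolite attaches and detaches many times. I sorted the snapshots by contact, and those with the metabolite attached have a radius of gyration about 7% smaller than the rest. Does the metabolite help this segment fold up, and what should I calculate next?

Your 7% describes two subsets of one trajectory. Detached snapshots can overstate the free segment's radius of gyration (Rg) by roughly that much, even in apparently converged runs, possibly because binding removes compact shapes from that pool. How widely this happens is uncertain, so check it as follows.

1. Simulate the segment without metabolite, keeping the force field, box, temperature ladder and approximate duration. This is your apo reference.
2. Using unscaled replicas, subtract apo Rg from the mean for attached snapshots, defined by a heavy-atom contact within 6 Å. The uncertainty is √(σ₁² + σ₂²), from the two blocking errors.
3. Repeat the subtraction for detached snapshots. An excess near 7% would account for your apparent shrinkage.
4. Map F = −RT ln P(Rg, Sα) for attached and apo ensembles, where Sα smoothly counts helical six-residue windows.
5. Compare populations with Sα above a cutoff just past the main apo minimum and Rg within the compact basin, then shift both boundaries to test the result.

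The metabolite could favor compact helical forms without moving average Rg at all.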